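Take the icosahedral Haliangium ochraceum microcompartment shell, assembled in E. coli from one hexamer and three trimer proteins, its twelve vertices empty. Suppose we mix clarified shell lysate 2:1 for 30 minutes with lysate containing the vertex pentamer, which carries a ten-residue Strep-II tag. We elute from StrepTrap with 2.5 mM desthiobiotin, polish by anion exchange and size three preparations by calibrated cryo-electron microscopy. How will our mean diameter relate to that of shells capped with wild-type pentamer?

The diameter of your shells is set by the hexamers and trimers, which have already assembled into an icosahedral lattice before they meet the pentamer. Capping fills twelve existing holes. For the mean to change, the tag would have to distort that lattice, or the purification would have to select a different population.

Distortion seems unlikely. Strep-II adds roughly 1 kDa per subunit as a short, flexible extension, and a tag that captures shells on StrepTrap must be exposed outside, where it has room. Moving the diameter by even 2 nm, about 5%, would require substantial rearrangement of contacts across the facets. A peptide at the vertices offers no evident way to do that, and its disordered density will contribute little to the edge you measure. Incomplete capping in 30 minutes should matter just as little, since these shells hold their shape with empty vertices.

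Selection deserves a thought, because affinity capture and anion exchange could favour some particles over others. That would shift the mean appreciably only if the starting shells had a broad spread of sizes. This shell has one strongly preferred architecture, with twelve vertices on every particle, so there is little to select among. The steps should mainly remove free pentamer, fragments and host material, and desthiobiotin elution is gentle.

You should therefore get essentially the same mean diameter as with wild-type pentamer, about 40 nm, with any difference probably below roughly 1 nm and comparable to your measurement uncertainty. Use the same definition of diameter for both, because vertex-to-vertex and face-to-face distances on an icosahedron differ by more than any likely effect of the tag.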